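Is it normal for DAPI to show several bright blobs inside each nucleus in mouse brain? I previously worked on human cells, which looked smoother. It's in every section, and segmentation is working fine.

Yes, that's normal. The blobs are chromocenters, where the heterochromatin surrounding the centromeres of several chromosomes clusters together. In mice, these regions contain long stretches of AT-rich major satellite DNA, which DAPI binds particularly well. Human satellite DNA forms less conspicuous clusters, so those nuclei look smoother.

The pattern also varies with cell type. Neurons often have large, pale nuclei with a few prominent blobs, some beside the dark nucleolus, while many glia have smaller, denser nuclei.

Since segmentation works, there's nothing to change. If a future dataset starts splitting nuclei at the blobs, a little Gaussian smoothing of the DAPI channel before segmentation usually fixes it.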